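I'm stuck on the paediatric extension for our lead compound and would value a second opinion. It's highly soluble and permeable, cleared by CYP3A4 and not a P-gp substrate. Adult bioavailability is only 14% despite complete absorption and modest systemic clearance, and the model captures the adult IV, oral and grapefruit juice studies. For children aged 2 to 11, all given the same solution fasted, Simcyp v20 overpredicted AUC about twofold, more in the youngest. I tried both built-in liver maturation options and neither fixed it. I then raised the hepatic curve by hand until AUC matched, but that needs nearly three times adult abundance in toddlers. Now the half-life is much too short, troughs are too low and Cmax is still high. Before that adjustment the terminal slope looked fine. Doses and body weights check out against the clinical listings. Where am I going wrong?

I think you are adjusting the wrong organ, and the model is letting too much drug through the children's gut wall. High AUC and Cmax with a correct terminal slope point to bioavailability. With complete absorption and modest systemic clearance, much of your adult loss must be intestinal, as the grapefruit study supports. Raising hepatic CYP3A4 fixed AUC by speeding elimination, which explains the short half-life and low troughs.

Restore the default liver curve and export Fa, Fg and Fh by age band. I expect you will find Fg rising in the youngest. In v20, switching the liver option also changes the gut: Salem (profile 1) comes with an intestinal curve that starts below adult levels, and Upreti (profile 2) with no intestinal ontogeny. Check those settings, then run both liver options with each of three explicitly entered gut curves: maturing, flat and a copy of the Upreti hepatic parameters, which exceed adult levels in early childhood. Leave the compound's intrinsic clearance alone because it also drives the liver. You need roughly to halve Fg, which takes a little over twice the gut activity when extraction is already high. AUC and Cmax should fall together with the slope preserved.

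Upreti in both organs may close the gap, but higher gut activity in young children is uncertain and may not hold for your drug. Check that the age trend in predicted/observed ratios disappears and that troughs are not underpredicted.

If the fit demands implausible abundance, inspect the scaling of intestinal size, villous blood flow and permeability, since an overestimated Qgut also lets too much drug escape. Test any revised physiology against paediatric oral and IV midazolam data, and hold back some of your own subjects for verification.

The next candidate is incomplete dosing through spitting, syringe residue or feeding tube adsorption, which the listings may miss, so check administration notes and recovery from the device. Less likely, clearance and volume are both underpredicted because the children's unbound fraction is higher than assumed, which a binding measurement would settle. Metabolite data would help, as extra first pass should raise the metabolite to parent ratio while lost dose lowers both.

Only paediatric IV data, even a microtracer dose, would firmly establish bioavailability. Without them, use an empirical age-dependent bioavailability factor, label it as fitted, and avoid extrapolating it below two years.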